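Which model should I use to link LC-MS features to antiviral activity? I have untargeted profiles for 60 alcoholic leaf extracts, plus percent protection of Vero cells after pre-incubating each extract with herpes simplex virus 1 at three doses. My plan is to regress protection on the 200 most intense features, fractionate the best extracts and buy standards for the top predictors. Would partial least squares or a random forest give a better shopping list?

Fix the response variable before choosing either. Most green extracts contain pheophorbide A, a chlorophyll derivative so potent against some enveloped viruses that one part per thousand can explain full activity, even after incubation in darkness. Your intensity filter may drop it, leaving either model to credit whatever happens to vary with it. You want to model the protection it leaves unexplained.

Make authentic pheophorbide A your first purchase, and use it to quantify the pigment in every extract by HPLC at 650 nm. Keep the samples that contain it, since they may hold other actives too.

Next, run the standard through your own herpes assay, with identical cells and lighting, on three independent occasions. Use up to twenty concentrations, closely spaced through the steep region. Fit fractional protection as P(c) = c^h / (EC50^h + c^h), with slope h and midpoint EC50. Findings vary among labs, so this also checks whether the advice applies to you. A curve that stays at zero across your extracts' pigment levels means little needs correcting.

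For each extract dose, set c to dose times pigment mass fraction. Measured protection minus P(c) is the excess, your new response. Use a common dose for regression. For picking extracts, prefer each one's lowest strongly protective dose within a dose-dependent series. Either way, confirm normal virus-free viability, and dilute when predictions approach 100%, where additional activity is invisible.

Shortlist extracts above 80% protection whose excess is significantly positive given both assay and prediction error. Estimate noise from controls, starting from about ten percentage points. Order them by excess, with lower effective dose settling ties.

Split the leaders between ethyl acetate and water, then fractionate, recalculating excess at both stages because the pigment collects in certain fractions. Buy and test compounds enriched in fractions with excess over their inactive neighbors. Budget cautiously, as tannins, other chlorophyll products or synergy may be responsible, and single compounds may prove weak.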